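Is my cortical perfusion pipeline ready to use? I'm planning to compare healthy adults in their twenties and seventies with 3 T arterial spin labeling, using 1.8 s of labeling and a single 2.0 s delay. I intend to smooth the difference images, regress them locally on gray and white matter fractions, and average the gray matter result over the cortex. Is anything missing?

Add the cerebrospinal fluid (CSF) fraction. Your model has to attribute anything in the sulci to tissue, and a routine delay doesn't prevent that. With CSF included, estimates beside fluid drop. Cortical values change by something like 10%, and choroid plexus values by 30%.

Put all three fraction maps in perfusion space and use least squares on each 5 × 5 in-plane patch:

ΔM = pGM·mGM + pWM·mWM + pCSF·mCSF

The p values are fractions, ΔM is the difference signal, and the fitted mGM goes into your usual perfusion equation. Don't treat mCSF as blood–CSF exchange, as it peaks well before real CSF signal does.

The accuracy benefit comes from simplified simulations with no arterial signal, and is smaller for single-delay perfusion, but you need no extra scan. Since your age comparison rests on tissue next to sulci, run it without the term too. If the conclusion survives, report the three-compartment version. If it doesn't, you haven't learned which fit is better. Keep CSF in, review the segmentation, match the maps' blur to your images, and show both.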